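Dear student,

Whenever a process has several requirements, a test that is satisfied by the first few will count some failures as successes.

Biochemists meet this with cohesin, a protein ring that encircles DNA. They count DNA that survives cold salt washes as loaded, but an unfinished intermediate survives too. Only a long, warm, salty incubation strips it away and shows how much loading was completed. The convenient signal appears before the job is done, which brings me to your proposal.

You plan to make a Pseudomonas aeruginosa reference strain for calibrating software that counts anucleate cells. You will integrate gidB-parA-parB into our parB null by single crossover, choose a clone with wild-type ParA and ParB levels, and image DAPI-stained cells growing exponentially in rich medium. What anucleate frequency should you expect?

Your blot is like the cold wash, since a strain can pass it without completing the task. Expect segregation to remain defective. Growing mutants give about 2% anucleate cells, and an integrant can keep producing them, and moving poorly, despite normal-looking amounts of both proteins. If you assumed almost none, you might tune the software to discard real ones.

Unlike the cohesin intermediate, this failure is unexplained, though subtle imbalance is a likely suspect. The evidence is one unquantified case, so I cannot exclude partial improvement. And here a stricter assay would only expose the trouble, because the strain itself needs changing.

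Put sacB in your construct, select the second crossover, and confirm by PCR and sequencing that vector, duplication and mutant allele have gone. That restored strain should fall below roughly 0.02%. Before using it for calibration, count at least 5,000 cells by eye, alongside identically grown wild type, mutant and integrant.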